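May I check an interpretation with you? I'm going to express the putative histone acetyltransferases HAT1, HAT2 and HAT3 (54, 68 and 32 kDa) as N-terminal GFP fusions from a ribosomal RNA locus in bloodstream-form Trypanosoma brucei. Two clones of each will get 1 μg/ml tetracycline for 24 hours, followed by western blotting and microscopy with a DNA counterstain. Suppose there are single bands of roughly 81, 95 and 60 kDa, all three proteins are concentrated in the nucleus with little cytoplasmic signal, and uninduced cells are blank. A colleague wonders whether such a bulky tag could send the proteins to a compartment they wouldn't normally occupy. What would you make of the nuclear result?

A newly made fusion protein starts in the cytoplasm and must cross a nuclear pore. At 60 to 95 kDa, passive entry is slow, and diffusion alone would only equalise concentrations. Accumulation requires import or binding within the nucleus, and GFP supplies neither a nuclear targeting signal nor appreciable chromatin affinity. A bulky tag is more likely to hinder entry. It could mask an N-terminal mitochondrial or secretory signal, but the stranded protein would usually remain cytoplasmic, making strong nuclear concentration of all three an unlikely artefact.

Over 24 hours of induction, excess protein could also saturate its normal partners and spill elsewhere, but the low cytoplasmic signal gives little sign of that. The single bands match each protein plus about 27 kDa of GFP, arguing against free GFP as the signal, and blank uninduced cells exclude background fluorescence.

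The result is good evidence that HAT1, HAT2 and HAT3 are nuclear proteins in bloodstream forms, consistent with their proposed action on histones. The tag is unlikely to have put them there, although localisation alone does not establish acetyltransferase activity.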